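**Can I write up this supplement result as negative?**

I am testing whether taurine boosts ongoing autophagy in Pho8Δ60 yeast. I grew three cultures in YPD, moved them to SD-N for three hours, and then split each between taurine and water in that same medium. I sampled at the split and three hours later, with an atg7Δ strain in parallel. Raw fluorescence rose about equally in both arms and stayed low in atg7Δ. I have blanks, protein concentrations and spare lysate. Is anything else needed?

**Top answer:** A quick verdict from raw fluorescence could mistake unequal lysate loading for an effect, or let it conceal one. You need to normalize, but the experiment itself is suitable.

Negative Pho8Δ60 results deserve extra suspicion when the cells are multiplying in rich medium. Activated enzyme is then continually shared out into new cell material, and blocking division with hydroxyurea can uncover a hidden signal. Your comparison began after three hours in SD-N, by which time division had largely stopped. The reporter was already accumulating, so hydroxyurea would only add stress.

Analyze it in the ordinary way:

1. Subtract the no-lysate blank from every fluorescence reading, and average replicate wells from the same sample.
2. Run a short dilution series of your brightest lysate. If signal is not proportional to input, reread the samples with less lysate, because saturation could make the arms look alike.
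3. Divide each corrected reading by the protein loaded and the incubation time.
4. Subtract the value at the split from each final value. This isolates the activity gained while taurine was present.
5. Confirm that the water arm still shows a clear gain after normalization and that atg7Δ shows little or none. These controls tell you that you were detecting autophagy during the relevant hours.
6. For each original culture, subtract the water gain from the taurine gain. With three pairs, the 95% confidence interval is the mean difference ± 4.30 × the standard deviation of the differences / √3.
7. Plot all three pairs and give that interval.

If the interval includes zero, report that this dose of taurine produced no detectable enhancement in nitrogen-starved cells. Three pairs may leave room for a modest effect, so state how much the interval allows.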